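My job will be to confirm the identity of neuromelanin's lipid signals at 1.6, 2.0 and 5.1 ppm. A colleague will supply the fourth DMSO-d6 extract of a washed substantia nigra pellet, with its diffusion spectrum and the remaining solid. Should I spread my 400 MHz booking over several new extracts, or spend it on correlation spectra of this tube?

I would be attributing signals to a structure because they turn up with it. That is how a protein on one membrane pit gets credited to the pit next door in a micrograph. With neuromelanin, the mistake needs loose compounds still on the pellet, which give a first extract misleading peaks such as the one at 7.2 ppm.

But this tube is the fourth extract. That peak is gone by then, my three signals are the ones known to persist, and diffusion is already covered. More extracts would repeat finished work.

I'll use this tube for COSY and HSQC, looking for dolichol's correlations from 5.1 ppm to protons at 2.0 ppm and carbon near 125 ppm.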